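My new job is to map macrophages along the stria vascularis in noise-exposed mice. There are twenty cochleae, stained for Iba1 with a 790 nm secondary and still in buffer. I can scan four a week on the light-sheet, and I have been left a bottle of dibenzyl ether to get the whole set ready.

Strial brightness will come from my antibody plus whatever develops during storage. Beyond one to two weeks in dibenzyl ether, nonspecific strial fluorescence appears at 647 and particularly 790 nm, and it could swamp my macrophages even with the dye intact. I will therefore clear four cochleae about three days before each session and scan them within a week. Clearing directly in ethyl cinnamate would allow several weeks, provided Iba1 shows through the remaining pigment. These timings are rough, so no-primary controls will wait alongside. I will avoid rocking, which can tear the organ of Corti.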